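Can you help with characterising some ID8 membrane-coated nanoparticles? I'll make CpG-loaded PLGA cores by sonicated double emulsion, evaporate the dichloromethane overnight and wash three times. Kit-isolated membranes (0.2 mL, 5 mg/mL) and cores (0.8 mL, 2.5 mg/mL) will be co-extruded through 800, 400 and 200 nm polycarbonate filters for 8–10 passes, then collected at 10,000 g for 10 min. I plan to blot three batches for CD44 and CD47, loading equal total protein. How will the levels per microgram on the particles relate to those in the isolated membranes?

Let's begin with what a band measures: the amount of CD44 or CD47 in a fixed mass of loaded protein. PLGA and CpG contribute no protein, so essentially everything we load comes from the membranes. If we recover only a third of the membrane, we simply load more particles, and the ratio stays the same.

Could processing change that ratio? We would need selective loss of these markers or of the surrounding proteins. Both markers span the bilayer and should travel with it, and they are added after sonication and solvent removal. Shedding loosely attached proteins might enrich them modestly, but a severalfold shift is unlikely. The cores could also distort the protein assay through turbidity, although that would need to be a substantial fraction of the reading. Extracting in SDS, clearing the polymer and running a bare-core blank should keep it small.

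Now suppose no coating formed. Small free vesicles would mostly stay in the supernatant at 10,000 g, but aggregates or fragments stuck to cores could pellet and give the same bands per microgram. We therefore need a membrane-only extrusion and spin control, plus electron microscopy, to support a claim of coating.

We should expect CD44 and CD47 levels per microgram to be about the same on the particles as in the isolated membranes across all three batches. That would show retention of the markers, without measuring coating efficiency or orientation.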